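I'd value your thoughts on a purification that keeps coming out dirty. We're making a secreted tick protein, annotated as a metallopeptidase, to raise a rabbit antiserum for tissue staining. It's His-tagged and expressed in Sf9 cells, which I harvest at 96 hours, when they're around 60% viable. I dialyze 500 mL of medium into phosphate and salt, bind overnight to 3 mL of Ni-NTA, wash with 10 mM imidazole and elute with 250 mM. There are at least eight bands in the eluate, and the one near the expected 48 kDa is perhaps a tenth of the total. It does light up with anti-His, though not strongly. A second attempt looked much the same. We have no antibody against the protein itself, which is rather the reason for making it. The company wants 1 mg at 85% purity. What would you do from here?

I'd harvest earlier, use much less resin and wash harder. Most likely you have a little target on a large excess of nickel, with the spare capacity filled by proteins from dying cells.

First, estimate the 48 kDa band against BSA standards on a Coomassie gel, and have it identified by mass spectrometry, since a weak anti-His signal could be a host protein. Allowing for losses, you need about 2 to 3 mg in the starting medium.

Run a small time course at 48, 72 and 96 hours, blotting both medium and cells, and aim to harvest above 80% viability. Use serum-free medium if you aren't already. Smaller His-positive bands appearing late suggest proteolysis, so add EDTA-free inhibitors. If most of the protein stays in the cells, try a melittin or gp67 signal peptide. If expression is simply low, check the virus titer and try High Five cells. If the signal stays weak and your tag is C-terminal, see whether the sequence looks like a carboxypeptidase. ACE2, for example, can trim off its own tag during culture, which mimics low expression. Yours may not, but you could test an active-site mutant, since an antigen needs no activity.

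Keep the dialysis, then bind to 0.5 mL of resin for one to two hours at pH 8 with 300 to 500 mM NaCl and 10 mM imidazole. Wash with 20 column volumes at 20 mM, then step through 40, 60 and 250 mM, checking each fraction and the flow-through. Finish with gel filtration if needed. You can try this now on your existing eluates after dialyzing out the imidazole.

If that yields only tens of micrograms, I'd switch to E. coli rather than scale up. Express the mature protein or a large domain, wash the inclusion bodies and purify on nickel in 8 M urea. Denatured antigen often gives good antisera for fixed tissue, and avoids antibodies against insect glycans that could cross-react with tick tissue. Ask the company what urea concentration it accepts, or whether it takes gel slices, as many do.

I wouldn't immunize with the present mixture, because antibodies against Sf9 proteins could give convincing false staining. Do ask for preimmune serum as your staining control.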